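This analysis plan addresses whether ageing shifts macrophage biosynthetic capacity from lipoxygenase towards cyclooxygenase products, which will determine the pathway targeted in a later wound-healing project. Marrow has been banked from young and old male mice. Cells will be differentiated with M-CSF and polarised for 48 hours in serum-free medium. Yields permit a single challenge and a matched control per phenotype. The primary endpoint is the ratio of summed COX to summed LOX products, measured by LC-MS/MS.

Cells will receive 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium, from a single batch, for 3 hours at 37 °C in PBS with 1 mM calcium chloride. Controls will receive 1% uninoculated broth. The customary A23187 pulse (2.5 µM, 15 minutes) can elicit far smaller amounts of COX and 5-, 12- and 15-LOX products from these cells, leaving the ratio dependent on detection limits. Because evidence is sparse and inconsistent between laboratories, we will verify induction before comparing ages, dividing protein-normalised challenged amounts by control amounts for each class.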